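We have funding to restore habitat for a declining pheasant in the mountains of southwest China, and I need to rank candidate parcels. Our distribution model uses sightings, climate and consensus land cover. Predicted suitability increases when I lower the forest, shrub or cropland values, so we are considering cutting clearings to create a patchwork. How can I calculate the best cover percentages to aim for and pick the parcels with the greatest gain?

Both calculations assume that lowering a score is equivalent to changing vegetation, and that may be false. Consensus layers merge classified maps, so forest at 40 could be partly wooded ground or solid forest that the maps label differently. Your model may reward disagreement, in which case felling could destroy good habitat. Work through these checks before ranking anything.

1. List the response direction for each important class, including any other species you have modelled. Declines across unlike classes with no increase anywhere are a warning.

2. Build a certainty layer, C = max(p1, ..., pK), from each pixel's class scores. Use every land class, even those removed during variable selection, and omit open water.

3. Set that layer beside predicted suitability, and compare C at sightings with C at background points. This comparison matters most for your decision. Judge against the background distribution, because there is no established threshold, and inspect rugged or cloudy districts closely.

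4. If high suitability goes with low C, do not derive clearing targets from the curves. Tell the funder that the model favours places whose land cover is uncertain. High C at sightings, together with a positive response to a plausible class, would be more reassuring.

5. Survey those places or examine independent, higher-resolution images to learn whether they hold true patchworks, vegetation that fits no category, or misclassified stands. Diversity metrics from the existing layers cannot settle this, as disagreement also pushes them up.

6. Fit a climate-only model and another that swaps land cover for canopy structure or productivity. Compare suitable area, spatial overlap and AUC, then see whether your shortlist changes. Strong AUC or variable importance does not establish habitat meaning, and the replacements are not guaranteed to be better. Productivity, for instance, can largely duplicate climate.

The evidence for this bias rests on map comparisons without ground validation, so its size is unknown. Your pheasant may really benefit from patchworks, but confirm that on the ground before cutting.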